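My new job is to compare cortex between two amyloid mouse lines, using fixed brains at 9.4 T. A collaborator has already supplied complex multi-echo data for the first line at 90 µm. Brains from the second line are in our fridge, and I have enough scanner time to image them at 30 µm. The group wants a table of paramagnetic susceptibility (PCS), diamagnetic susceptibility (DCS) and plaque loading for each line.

If I tabulate each line at its native resolution, the first could look richer in iron and poorer in amyloid even with identical tissue. Under DECOMPOSE-QSM, coarse voxels tend to raise cortical PCS while reducing |DCS|. Most plaques are narrower than 70 µm, so dilution and poorly sampled fields are the likely reasons. My comparison has to be made at 90 µm.

1. I will scan our brains at 30 µm, matching the collaborator's echoes where possible. For both lines, I will denoise the complex data and keep echoes from about 3 to 15 ms.
2. I will crop our k-space to 45, 60 and 90 µm at a fixed field of view, retaining the central two thirds, half and third of each axis.
3. Each version gets its own unwrapping, background removal, per-echo inversion and decomposition, with kernels fixed in physical units. This matters most, because averaging finished maps would miss the reconstruction bias. The collaborator's data go through the same pipeline.
4. In matched cortical regions cleared of vessels and artifacts, I will plot net susceptibility, |DCS|, PCS and |DCS|/(|DCS| + PCS) against voxel size. These curves give the size of each shift.
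5. I will detect plaques on DCS and divide plaque volume by region volume. At 90 µm I should expect to lose over half the loading and nearly all the counts, despite cleaner images. Plaque means stay separate from regional means because coarse scans favour large plaques.
6. I will check that PCS plus signed DCS approximates the echo-averaged susceptibility, though that cannot validate the split. I will also compare detections with manual labels and with amyloid and ferritin stains.

Even 30 µm misses small plaques and merges neighbours, and neither component is chemically specific. Support for these trends is still thin, so I will rely on my own curves.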